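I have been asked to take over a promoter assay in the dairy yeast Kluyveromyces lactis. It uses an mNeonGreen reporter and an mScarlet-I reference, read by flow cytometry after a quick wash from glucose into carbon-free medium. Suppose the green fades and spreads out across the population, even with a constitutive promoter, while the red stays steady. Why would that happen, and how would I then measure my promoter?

That pattern is established in Saccharomyces cerevisiae BY4741 after sudden transfer to carbon-free or minimal ethanol medium. Green/red drops and broadens there without any change in what the sensor detects. The same transfers strongly acidify some of the cells.

Acid quenching would fit, since mNeonGreen's reported pKa is near 5.4 and mScarlet-I's is near 4.0. But the acidic cells also survive poorly and might be degrading or damaging the green protein, so I can't name the cause.

Mine is another species, so I need my own check. I'll shift three cultures expressing both proteins from matching constitutive promoters, keep identically washed controls in glucose, and inspect single cells at 0, 4 and 8 hours. That tells me whether the distortion occurs, but not why.

A single narrow ratio peak at its starting value means I keep the assay. Red that no longer follows size means I trust neither readout. If green alone deteriorates, there is an alternative in practical use, albeit without an accuracy comparison against the ratio. I'll put my promoter on mScarlet-I, revalidate it with a known stimulus, and divide each cell's red height by its forward-scatter height.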